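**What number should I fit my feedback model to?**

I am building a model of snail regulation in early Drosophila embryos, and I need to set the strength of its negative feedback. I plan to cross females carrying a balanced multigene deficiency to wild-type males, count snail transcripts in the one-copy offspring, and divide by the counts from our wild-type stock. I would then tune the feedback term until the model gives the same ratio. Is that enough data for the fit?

**Best answer:** You also need deficiency males crossed to your wild-type females. For snail, deficiency mothers raise the ratio by about 0.25, probably through their own genotype, and your model would absorb that as stronger feedback. Partial compensation can even look complete.

Stain stage-matched embryos from both crosses with the controls, and divide mean one-copy counts by mean two-copy counts for each. If the ratios disagree, report both fits. Use the deficiency-father fit for now, since its mothers match the controls, and check it with a precise deletion before fixing the parameter.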